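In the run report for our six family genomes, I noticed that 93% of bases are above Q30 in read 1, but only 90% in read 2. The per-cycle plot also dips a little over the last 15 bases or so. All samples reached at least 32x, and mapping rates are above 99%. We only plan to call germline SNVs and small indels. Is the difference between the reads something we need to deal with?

No, that difference is normal, and you can go ahead with variant calling. Read 2 is usually a few points lower on Illumina instruments because it is sequenced later, after the clusters have been regenerated and the reagents have been on the machine longer. The dip at the end is also expected, as molecules within each cluster gradually fall out of step. With 90% above Q30, at least 32x coverage and over 99% mapping, you have good data for germline SNVs and small indels.

I wouldn't trim those last 15 bases. Callers such as GATK HaplotypeCaller and DeepVariant already take base quality into account, and the aligner can soft-clip poorly matching ends, so trimming would mostly discard useful coverage. Keep your existing alignments, mark duplicates if that hasn't been done, and call the family jointly. Base quality recalibration is customary for GATK and unnecessary for DeepVariant.

Once you have calls, the usual checks will tell you more than the Q30 figures. Expect roughly 4 to 5 million variants per person and a genome-wide transition to transversion ratio of about 2.0 to 2.1. It is also worth confirming sex and relationships with somalier or peddy before you interpret inheritance, since a sample swap wouldn't show up in the run report.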